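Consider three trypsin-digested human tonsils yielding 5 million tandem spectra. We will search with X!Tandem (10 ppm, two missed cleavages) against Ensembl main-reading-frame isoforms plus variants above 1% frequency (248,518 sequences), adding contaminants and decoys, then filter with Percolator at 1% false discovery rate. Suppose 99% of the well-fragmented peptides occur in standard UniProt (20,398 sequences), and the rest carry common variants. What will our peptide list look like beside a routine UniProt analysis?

Your larger database could raise the score needed for 1% FDR by offering more chance matches. What matters, though, is the number of distinct peptides within each 10 ppm window. Isoforms and variant sequences repeat most of their tryptic peptides, so twelve times as many proteins probably means only about 1.5 to 3 times as many candidates. That shifts expectation values by half a log unit at most, while well-fragmented peptides usually clear the threshold by much more. You should lose only borderline matches, roughly a few percent.

The gain is also limited, because only 1% of your well-fragmented peptides are missing from UniProt. Some apparent variants can be modified reference peptides, such as deamidation mimicking Asn to Asp. That matters if you claim an individual variant, but it barely affects the overall comparison.

Expect two very similar lists of nearly the same size, with the great majority of peptides shared. The expanded search will add up to about 1% variant peptides and drop a small number of marginal identifications, so its total may be slightly lower. Many more peptides will map to multiple database entries, so compare the lists by peptide sequence.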